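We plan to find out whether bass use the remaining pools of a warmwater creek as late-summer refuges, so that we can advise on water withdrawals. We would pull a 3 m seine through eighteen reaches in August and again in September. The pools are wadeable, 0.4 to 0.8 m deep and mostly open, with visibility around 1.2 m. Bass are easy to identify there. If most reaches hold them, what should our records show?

They may well show bass in far fewer reaches than hold them. You are asking a record of captures to stand for a record of use. Wherever a method often fails on animals that are present, important places get listed as vacant, and choosing it because visibility seems too poor for observation doesn't make it any more sensitive.

In your creek, a pool could shelter bass and still give empty hauls on both dates, perhaps because they swim clear of the net. The haze offers no argument for seining, since lower clarity reduces its detection too. Nor does the seine benefit from depth, whereas snorkel detection rises until about 0.4 m, which all your pools reach. You could end up advising that a real refuge can be drawn down.

Survey by snorkeling, which tends to detect bass better than a seine of that size even at about 1 m visibility. On each date, verify that horizontal visibility exceeds 1 m and work upstream through all wadeable habitat at about 2 m per minute. Record clarity, depth, velocity and temperature, and estimate detection from the repeat visits. Where a miss is still plausible, add visits before describing any reach as unused.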